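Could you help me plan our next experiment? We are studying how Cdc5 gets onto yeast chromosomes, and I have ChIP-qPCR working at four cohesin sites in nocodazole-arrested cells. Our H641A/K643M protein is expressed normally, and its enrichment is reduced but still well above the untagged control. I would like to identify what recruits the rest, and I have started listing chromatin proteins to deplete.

Cdc5 with only its phosphate pincer mutated still docks in cells, typically giving at least half the normal signal at cohesin sites. Your remainder may therefore need no other recruiter, and I would postpone the depletions.

First, alter the peptide-binding cleft. Make tagged W517F/V518A/L530A under the native promoter, or add W517F to your current construct. Maintain the strains with a repressible wild-type gene. Repress it for about 30 minutes during G1 arrest, then release into nocodazole without lifting repression.

Next, confirm normal expression and repeat the ChIP at arm sites. From ChIP/input, compute (mutant − untagged)/(wild type − untagged). I expect values near zero, but the supporting evidence is narrow, so run your existing mutant alongside.

Finally, since cleft changes could affect folding, test the partner. Change Scc1 serines 183, 194, 195, 219 and 220 to alanine together, confirm that it still binds chromosomes, and look for loss of wild-type Cdc5.

Return to your candidate list only if substantial enrichment survives cleft disruption.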